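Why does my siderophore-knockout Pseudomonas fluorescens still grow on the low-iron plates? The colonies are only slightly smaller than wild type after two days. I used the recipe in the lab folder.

Most likely the plates aren't low enough in iron. Agar, peptone and salts all carry some, and a siderophore mutant grows quite well on it through other uptake routes. King's B and similar media are low enough to induce pyoverdine without making it essential, so slightly smaller colonies are what I'd expect there. I can't see your recipe, so check whether it includes a strong chelator, and whether it contains citrate, which can deliver iron.

The quickest test is a chelator series in the same agar. Try 2,2'-dipyridyl at 0, 200, 400, 600 and 800 µM, added after cooling to about 50 °C. If you have EDDHA, try roughly 50 to 500 µM, as it binds ferric iron and often separates pyoverdine mutants more cleanly. Preculture both strains in low-iron medium, wash them, and spot tenfold dilutions, because stored iron lets heavy streaks grow regardless. Read at 24 and 48 hours, and choose the dose where wild type grows and the mutant doesn't. Include a plate with chelator plus excess FeCl3 to confirm that iron restores growth.

Keep the strains on separate plates. Wild-type pyoverdine diffuses through agar and feeds a biosynthesis mutant, so if they shared a plate, this could be much of your answer. Larger mutant colonies near the wild type would give it away.

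If the mutant keeps pace even with chelator, suspect a second siderophore. Many P. fluorescens strains make one, such as enantio-pyochelin or quinolobactin, so a pyoverdine knockout may not be siderophore-free. A remaining halo on CAS agar would support that, and you would then run the genome through antiSMASH and consider a double knockout. Also look at the mutant under UV on King's B. If you knocked out pyoverdine and it still fluoresces like wild type, restreak it and check the deletion by PCR.

Should plates stay ambiguous, growth curves in Chelex-treated casamino acids medium, with magnesium added back, usually show the difference more clearly.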